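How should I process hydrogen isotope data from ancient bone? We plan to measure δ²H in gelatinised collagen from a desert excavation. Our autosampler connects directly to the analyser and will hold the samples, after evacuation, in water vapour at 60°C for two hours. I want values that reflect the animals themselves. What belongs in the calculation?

**Best answer:** You need each sample's measured exchangeable fraction. Under those conditions, such collagen shows about 6% exchangeable hydrogen, so borrowing the familiar 17–25% can shift results by tens of per mil. Labs get differing results, so check yours.

Equilibrate paired aliquots with waters about 1000‰ apart, then analyse without air exposure. With α as your stated fractionation factor, calculate:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]

δexchangeable = α(δwater + 1000) − 1000

Report (δtotal − f × δexchangeable) / (1 − f), using that sample's own f.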